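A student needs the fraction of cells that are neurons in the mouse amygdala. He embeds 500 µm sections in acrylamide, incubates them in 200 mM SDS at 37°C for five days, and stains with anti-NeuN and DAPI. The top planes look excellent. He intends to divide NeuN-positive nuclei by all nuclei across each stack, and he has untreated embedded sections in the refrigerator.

These counts come from two stains, a small dye that readily reaches DNA and a large antibody that must travel inward and recognize an intact protein.

**Why might his fraction be too low?** Antibody labeling in this preparation is best after one to two days of SDS and already shallower after three, probably owing to damaged epitopes. After five, deep neurons may enter the DAPI count while missing from the NeuN count, however good the surface looks.

**How should he choose a better schedule?** Since results differ between labs, he should compare one, two and three days himself, using three animals, a 24-hour stain and identical imaging. For every plane, he calculates mean intensity within the NeuN mask minus that outside it. He selects the time that keeps this signal bright and above half its maximum farthest into the tissue.

**When can he calculate the fraction?** He can do so once new sections, cleared for that time and stained for about three days, show distinct NeuN-positive nuclei right through the middle.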